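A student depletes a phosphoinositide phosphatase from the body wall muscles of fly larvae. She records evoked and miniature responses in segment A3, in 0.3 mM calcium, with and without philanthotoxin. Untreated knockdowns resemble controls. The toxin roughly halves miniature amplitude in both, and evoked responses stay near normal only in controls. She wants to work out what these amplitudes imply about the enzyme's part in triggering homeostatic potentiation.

The decisive step is to raise recording calcium to 1.5 mM while controlling incubation calcium separately. The reason follows from what the amplitudes contain.

Mean evoked amplitude is E = mq, where q is mean miniature amplitude and m is quantal content. Thus m = E/q. Within one genotype and concentration, define R = m(treated)/m(untreated). When q halves, full compensation gives R = 2.

As a simple model, write R = 1 + I(a)X(b). Here I is induction at incubation calcium a, X is expression at recording calcium b, and each runs from zero to one.

Her result, R = 1, shows only that I(0.3)X(0.3) = 0. Either factor could vanish. Normal baseline release measures neither, and a muscle manipulation can affect either.

She should therefore measure both genotypes with a = b = 1.5, holding magnesium constant and using two-electrode voltage clamp so that quanta sum linearly. R = 2 would show that compensation survives the knockdown at physiological calcium.

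She should then set a = 0.3 and b = 1.5, recording immediately to limit fresh induction. R = 2 now implies I(0.3) = 1, so X(0.3) was the zero. If R stays at 1 everywhere while controls compensate, the enzyme is needed across this range, but the factors remain unseparated.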